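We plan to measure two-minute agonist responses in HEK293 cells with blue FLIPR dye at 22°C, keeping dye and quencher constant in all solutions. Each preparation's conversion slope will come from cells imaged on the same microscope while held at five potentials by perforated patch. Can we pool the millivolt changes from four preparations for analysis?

Dilution on adding agonist is the usual concern, but your matched solutions dispose of it. Pooling also relies on fitted scales, and those inherit the error of anything wrongly held fixed, much as a simulated free energy curve turns jagged when its noise is set too low.

With this dye, that happens when calibration voltages are calculated from assumed ion permeabilities. Overstated Na⁺ terms can lift the apparent charge's magnitude from about 0.7 to 1 or more, shrinking responses, while wrongly assuming K⁺ dominance lowers it and exaggerates them.

Your electrode sets the voltages, so there is no permeability assumption for the slope to absorb. Convert each preparation with its own slope and pool as planned, treating the four preparations as your independent replicates.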